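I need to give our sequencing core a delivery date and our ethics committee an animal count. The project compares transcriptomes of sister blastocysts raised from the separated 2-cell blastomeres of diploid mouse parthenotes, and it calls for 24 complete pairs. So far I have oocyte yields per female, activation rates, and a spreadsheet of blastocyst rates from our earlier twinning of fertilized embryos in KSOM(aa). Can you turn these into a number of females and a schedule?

Both depend on a yield you have not measured. Parthenote halves may mostly fail in KSOM(aa) even where fertilized halves and intact parthenotes thrive. Request a pilot first, comparing SAGE 1-Step with another commercial single-step human IVF medium on about 25 split parthenotes each, from common activations. The evidence is from a single laboratory, so trust your own counts. Take the lower confidence bound for the fraction giving two blastocysts, and multiply it by your diploid 2-cell, pair survival and paired library success rates. Divide 24 by that product, then by oocytes per female, and book sequencing afterwards.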